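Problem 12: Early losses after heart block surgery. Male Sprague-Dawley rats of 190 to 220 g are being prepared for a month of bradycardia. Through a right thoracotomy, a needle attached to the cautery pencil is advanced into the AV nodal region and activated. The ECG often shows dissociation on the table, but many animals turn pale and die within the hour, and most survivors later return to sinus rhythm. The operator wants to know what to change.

Likely cause: Energized needles adhere to myocardium and tear it as they come out. Look for blood in the chest at necropsy. A thicker needle may give more immediate block, but it will not cure the bleeding.

Remedy: Stop puncturing the heart, because the node can be destroyed from the surface.

1. Take a straight wire, 0.8 mm in diameter and about 3 cm long, and polish one end smooth and round. Fix it to the monopolar pencil with insulating tape. Do not substitute a 2 mm tip, which usually contacts the aorta and causes fatal hemorrhage.
2. With the rat anesthetized, ventilated and given analgesia, open the right chest between ribs three and four.
3. Hold the right auricle aside with a pointed cotton swab, since forceps and sutures can slip or draw blood.
4. Locate the fat pad between the auricle and aortic root. Rest the tip on the muscle between pad and aorta, without piercing it or touching the vessel.
5. Coagulate at 20 W for 5 seconds or 25 W for 3 seconds.
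6. Look for P waves independent of a slow, regular escape rhythm. If there is no block after one minute, repeat once.
7. Close, and watch for two hours, when death or returning conduction is most likely.
8. Record five-minute ECGs at one, two and four weeks. Expect a reduced ejection fraction, and compare trichrome-stained nodes with those of unpowered shams for fibrosis.

If bleeding continues, inspect tip width, polish and aortic clearance first.

Limits: Results differ among laboratories, and some succeed with needles. Pilot the tip and settings on your generator, counting lasting block among all rats operated on. The 0.8 mm size is workable but not proven best. Short ECGs can miss intermittent conduction, and persistence past four weeks is untested.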